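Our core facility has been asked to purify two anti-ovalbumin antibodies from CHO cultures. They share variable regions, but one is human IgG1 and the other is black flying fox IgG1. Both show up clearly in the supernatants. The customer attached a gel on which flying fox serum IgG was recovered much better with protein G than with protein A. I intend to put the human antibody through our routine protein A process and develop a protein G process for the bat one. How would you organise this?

A gel like your customer's arises when all the IgG in an animal's serum meets the resin together. Each subclass contributes according to its abundance and binding, so the band can hide one that binds protein A well. Whether this explains the flying fox pattern is untested, but recombinant black flying fox IgG1 does bind both resins. You probably need just one process.

Give each antibody its own protein A column and stay under capacity. Use 25 mM Tris, 25 mM NaCl, pH 7.4 for washing and 100 mM sodium acetate, 150 mM NaCl, pH 3.0 for elution. Neutralise straight away, then transfer into PBS.

Do not promise matching yields. Retain the bat flow-through and compare its heavy chain with that in the load and eluate, disregarding excess light chain. Develop the protein G process only if considerable whole antibody is left behind.

For release, confirm ovalbumin binding and similar size-exclusion peaks. On a reducing gel, the bat heavy chain may run slightly above the human one, and its light chain slightly below.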